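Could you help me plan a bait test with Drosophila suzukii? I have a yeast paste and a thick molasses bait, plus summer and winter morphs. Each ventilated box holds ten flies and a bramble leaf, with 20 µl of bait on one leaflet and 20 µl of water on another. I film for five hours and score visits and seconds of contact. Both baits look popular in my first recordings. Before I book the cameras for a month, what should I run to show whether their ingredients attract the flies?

The most important change is to pair each bait with a droplet of plain agar. Flies can visit a moist, raised object several times as often as water, and stay much longer, even when it offers no food. Your water may also be gone in an hour or so. Both baits could therefore beat it without their ingredients contributing anything.

1. Heat agar in water until dissolved, adding no sugar, dye or preservative. Start at 1–2%. That range is not validated, so check in a box without flies that droplets match your baits in size and stay raised for five hours.
2. Dispense 20 µl while warm, but not hot enough to scald the leaf, and let it set.
3. Put two droplets on opposite leaflets, randomise sides, and supply drinking water separately.
4. Run yeast against agar, molasses against agar, yeast against molasses, and agar against water. The last pairing measures the response to the blank itself. If a bait dries quickly, keep its water pairing too, because agar will outlast it.
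5. Test each morph separately.
6. Note drying times and keep scoring the original spots, since flies feed on residue.
7. With boxes as replicates, compare visits using a paired test, and model contact time separately as arrestment. Report bait-to-agar ratios with confidence intervals, then repeat for the period before drying.

Analyse each pairing alone. Agar can be busy beside water and nearly ignored beside food, so never pool blanks or multiply ratios across pairings.

If agar beats water but a bait does not beat agar, you have not shown attraction beyond that of a non-nutritive droplet. This does not prove equivalence, and the bait may still stimulate feeding. The evidence for this design is limited, so let your own agar and water boxes show how much it matters for your strain. Long-range attraction and field efficacy need separate tests.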